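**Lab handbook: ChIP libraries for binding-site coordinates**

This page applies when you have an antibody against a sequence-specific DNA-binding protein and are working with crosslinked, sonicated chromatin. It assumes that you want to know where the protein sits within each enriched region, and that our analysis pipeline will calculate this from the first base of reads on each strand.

1. Shear consistently to short fragments, because the breakpoints determine resolution.
2. Skip on-bead tagmentation. Although quicker, it can favor longer fragments and place both strands' 5′ ends on both sides of the protein, blurring its position.
3. Elute the immunoprecipitate, reverse crosslinks and purify, so the original ends are accessible.
4. End-repair, A-tail, add adapters with T4 DNA ligase and index by PCR. Ligation keeps forward starts left of the site and reverse starts right of it.
5. Take the midpoint of the two strands' modes, since they bracket the site.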